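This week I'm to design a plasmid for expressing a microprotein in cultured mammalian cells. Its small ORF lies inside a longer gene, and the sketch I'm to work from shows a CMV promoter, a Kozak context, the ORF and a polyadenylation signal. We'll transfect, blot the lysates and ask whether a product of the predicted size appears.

None of the transcript's own leader survives in this sketch. For SEP53BP1 plasmids in HEK293T cells, that omission leaves abundant mRNA but no detectable protein, and restoring the leader gives a band. My ORF may differ, but that is the precedent to start from. I'll compare protein and mRNA with the sketched construct and empty vector, keeping the 3′ ends the same. My first-choice plasmid will carry the whole native leader, with every upstream AUG mutated to GCG.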